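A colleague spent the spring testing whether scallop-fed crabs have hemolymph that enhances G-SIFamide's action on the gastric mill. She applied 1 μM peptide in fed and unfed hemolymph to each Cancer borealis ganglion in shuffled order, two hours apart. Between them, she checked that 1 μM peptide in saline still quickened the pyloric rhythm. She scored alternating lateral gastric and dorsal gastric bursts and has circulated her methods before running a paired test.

The saline check measures a response that survives even when gastric mill activation has been lost. After one treatment with peptide in hemolymph, expect gastric mill rhythms to be scarce for hours while pyloric acceleration continues. Inspecting gastric activity during her check would not help, since 1 μM in saline seldom evokes it in fresh ganglia either. Shuffling spreads the weakened responses over both conditions and dilutes the contrast.

Fortunately, it also randomized the first treatment, so she can salvage the work:

1. Set aside all second hemolymph applications and group ganglia by what they received first.
2. Rescore for inferior cardiac bursts at least a second long, with breaks in the pyloric pattern and coordinated gastric neurons. Her alternation rule misses rhythms in which dorsal gastric timing wanders.
3. Remove minute one, assess four 200-second stretches, and tabulate each ganglion's rhythmic fraction and long burst count.
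4. Replace the paired test with an unpaired comparison of ganglia.

The discarded applications can reveal carryover when compared with first applications of the same hemolymph type. Any feeding effect is less firmly established than the suppression, so she may need more preparations.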